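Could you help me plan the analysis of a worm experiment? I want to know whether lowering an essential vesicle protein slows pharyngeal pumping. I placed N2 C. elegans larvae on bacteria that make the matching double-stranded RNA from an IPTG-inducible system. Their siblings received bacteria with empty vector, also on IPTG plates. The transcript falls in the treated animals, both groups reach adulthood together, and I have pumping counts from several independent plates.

Compare the two groups directly. I would worry if an inducible promoter drove the animal's only copy of the gene. The controls could then be partly defective already, hiding much of the effect, and you would need wild type and a native-promoter rescue alongside them. Here the inducible system sits in the bacteria, and your N2 controls are wild type.

Average the counts for each plate, divide the RNAi mean by the empty-vector mean, and calculate a confidence interval with plates as replicates. That estimates how much this knockdown changes pumping.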